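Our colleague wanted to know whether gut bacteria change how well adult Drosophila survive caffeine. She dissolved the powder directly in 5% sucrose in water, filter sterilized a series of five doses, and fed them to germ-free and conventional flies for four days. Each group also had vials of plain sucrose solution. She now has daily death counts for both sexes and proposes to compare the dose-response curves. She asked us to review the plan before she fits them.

A hasty verdict that the solvent had spoiled these curves would throw away a sound experiment. That worry belongs to assays that deliver a compound in DMSO. At 2.5%, DMSO alone can kill germ-free adults within days while conventional flies tolerate it, creating the impression that bacteria detoxify the compound. A solvent-free control exposes those deaths but cannot restore the curve. Such assays should start at 0.25% or less, with the vehicle checked in every microbial condition, including any recolonized flies.

Her caffeine went straight into sugar water. There is no DMSO to reduce, and the plain sucrose vials already serve as both vehicle and solvent-free controls.

She should go ahead as proposed. After confirming that the controls survived well, she should fit mortality against dose for each sex and microbial condition, allowing for each group's own background deaths and treating vials as the replicates. She can then compare the concentrations that kill half the flies, with confidence intervals. A difference would show that caffeine sensitivity depends on microbial status, although it would not explain why.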